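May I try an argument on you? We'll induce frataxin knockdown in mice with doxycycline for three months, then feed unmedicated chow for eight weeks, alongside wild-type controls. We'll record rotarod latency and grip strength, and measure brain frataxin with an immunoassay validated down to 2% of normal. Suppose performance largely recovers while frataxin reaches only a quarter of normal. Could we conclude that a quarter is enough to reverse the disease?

Many reviewers would doubt the assay at such low levels, but a quarter is well inside its validated range.

The harder problem is that the small rise in protein coincides with the complete removal of something else. Whenever a treatment is selectively hard on deficient animals, ending it brings them a benefit of its own. That benefit gets assigned to whichever variable was measured, and tolerant controls cannot reveal the error.

Your mice will be coming off an inhibitor of mitochondrial translation, which may weigh more heavily on animals short of frataxin. A quarter might truly suffice. But the mice might also have improved with no rise at all, in which case you would set the therapeutic target too low. Support for this drug effect is limited, and results from other labs go both ways, so you need to examine it in your own animals.

Raise frataxin while leaving doxycycline in place. Use an shRNA-resistant AAV construct, first at a dose that approaches normal expression in target tissue without flooding the heart. Allocate impaired mice randomly, balanced for performance, to construct or empty vector, with withdrawal as a third arm. Follow them for about twelve weeks. Sample nervous tissue, heart and muscle early as well as at baseline and the end, because recovery that precedes the protein suggests drug relief.

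If near-normal restoration works, add lower doses. You can argue that a quarter is enough when that level, in the relevant cells, improves mice that are still taking doxycycline.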